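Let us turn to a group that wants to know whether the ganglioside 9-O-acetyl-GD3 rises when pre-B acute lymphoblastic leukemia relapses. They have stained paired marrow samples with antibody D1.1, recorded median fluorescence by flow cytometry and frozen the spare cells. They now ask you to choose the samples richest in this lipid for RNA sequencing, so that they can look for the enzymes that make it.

Most of you would start by ranking the samples on brightness. But D1.1 recognizes sugars, and proteins may carry similar ones. Blot a pre-B leukemia lysate with it and you should expect numerous bands, including one near 100 kDa, attributed to sialylated nucleolin, and another near 75 kDa. Protein-bound 9-O-acetyl sialic acid can survive electrophoresis and transfer. Fluorescence may therefore overstate the lipid by an unknown amount. So extract lipids from the frozen cells, avoiding alkali, measure the ganglioside by mass spectrometry, and choose your samples from that ranking.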